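Metabolite analysts tend to assume that a default intensity filter removes only noise. On some mass spectrometers it also removes the faint companion ions needed to work out a compound's mass, so main peaks survive while identification fails.

Likewise, requiring proton currents to reverse at the theoretical voltage would probably exclude many valid recordings from tiny cells, where electrical leak shifts the reading. Each criterion suits the conspicuous cases and shuts out a legitimate minority.

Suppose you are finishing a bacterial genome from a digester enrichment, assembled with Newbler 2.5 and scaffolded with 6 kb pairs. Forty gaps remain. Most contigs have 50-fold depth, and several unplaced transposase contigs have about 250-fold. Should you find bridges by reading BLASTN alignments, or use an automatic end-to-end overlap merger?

The merger also applies a fixed criterion, so its mistakes will fall on whichever true cases depart from the ideal. Here those are the transposase contigs. Each combines about five loci and often ends in sequence from just one, making its other overlaps imperfect. Closable gaps would stay open. Use BLASTN, but note that relaxing the rule is insufficient here, because the tips belong elsewhere.

1. Search 1,000 gap-facing bases per flank against all contigs, on both strands.
2. Accept correctly oriented hits into the gap with over 95% local identity and E-values below 1e-10, despite unaligned repeat tips.
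3. Trim those tips, retaining the unique flank.
4. Build the consensus, counting each overlap once.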